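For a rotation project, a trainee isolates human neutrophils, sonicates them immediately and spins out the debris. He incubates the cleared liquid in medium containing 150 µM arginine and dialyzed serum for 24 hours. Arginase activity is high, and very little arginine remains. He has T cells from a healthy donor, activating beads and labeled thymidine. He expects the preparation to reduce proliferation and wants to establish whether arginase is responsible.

**1. Is his expectation reasonable?**

Yes. High arginase activity can point in the wrong direction when intact neutrophils condition medium for a day or less. Those cells release a small stimulatory factor within minutes, and suppression takes over only after roughly 48 to 72 hours. His cells, however, were sonicated at the outset, and sonicates are not known to give that enhancement. He has also measured the loss of arginine directly. He can predict suppression and proceed with an ordinary inhibition experiment, without searching for a crossover between early and late harvests.

**2. How should he run the experiment?**

He should first prepare matched portions of medium with sonicate alone and with sonicate plus 1 mM nor-NOHA. This arginase inhibitor must be present from the beginning of the incubation, since adding it afterward cannot replace lost arginine. Plain medium, inhibitor alone and arginine-free medium serve as controls. A further sonicate portion should receive 1,000 µM arginine when the T cells go in.

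Next, he should record the arginine concentration in each portion, add T cells and beads, and culture for 48 hours. After a 16-hour thymidine pulse, he calculates relative proliferation as sample counts divided by counts from the same donor's activated cells in plain medium. Unlabeled parallel wells let him check how much arginine is left at the end.

**3. What would show that arginase is responsible?**

The sonicate should bring proliferation down toward the arginine-free control, while the inhibitor should preserve both arginine and division. Inhibitor alone should have little effect. Recovery with extra arginine strengthens the conclusion, although a very active preparation may consume the supplement too. If division stays low even where arginine is preserved, he should examine viability and consider other components of the sonicate. If division recovers, he can report suppression by arginase, just as he expected.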